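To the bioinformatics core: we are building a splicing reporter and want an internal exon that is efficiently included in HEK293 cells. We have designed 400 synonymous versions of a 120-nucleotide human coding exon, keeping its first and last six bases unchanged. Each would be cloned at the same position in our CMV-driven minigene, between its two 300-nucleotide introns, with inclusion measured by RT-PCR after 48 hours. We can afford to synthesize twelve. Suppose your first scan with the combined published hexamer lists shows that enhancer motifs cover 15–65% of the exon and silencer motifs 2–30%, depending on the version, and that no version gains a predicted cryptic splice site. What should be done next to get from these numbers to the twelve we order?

Let's begin with what those percentages measure. The scan counts bases that fall within a listed six-letter word, whether or not a protein ever binds there. Pooled lists match a good deal of sequence by chance, so 65% coverage does not mean that most of the exon is working as an enhancer. Still, these versions share their length, splice sites and introns, so the differences between them are a reasonable guide.

Do we need shuffled sequences to establish significance? That would matter if we were claiming that evolution had enriched these motifs. We only want a well-included exon, and a motif that arose by chance can still bind its protein. New cryptic sites would be more troubling, but your scan found none, and the preserved ends protect the existing junctions.

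Coverage does hide something, because it treats weak and strong motifs alike and blurs overlapping ones. One strong silencer could outweigh several feeble enhancers. Summing signed, quantitative hexamer scores along each exon handles that better. Even then, a hairpin could bury a splice site without the score noticing, and twelve nearly identical winners could all share that fault.

Now consider the eventual gel. Its bands reflect RNA survival and amplification as well as splicing. Skipping 120 bases preserves the frame, and synonymous changes add no stops provided the reporter uses the native frame, so nonsense-mediated decay is unlikely to distort the comparison. PCR may favor the shorter, skipped product, but that bias should be similar across versions and leave their order largely intact.

I would therefore rank all 400 by net quantitative hexamer score and order the top twelve that survive two checks. Pass over near-duplicates of versions already chosen, and reject any predicted to bury a splice site in a strong hairpin when folded with its flanking intron sequence. I am fairly confident that several will be efficiently included, assuming the shared splice sites are sound, but much less sure which will be best. The RT-PCR will decide that.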